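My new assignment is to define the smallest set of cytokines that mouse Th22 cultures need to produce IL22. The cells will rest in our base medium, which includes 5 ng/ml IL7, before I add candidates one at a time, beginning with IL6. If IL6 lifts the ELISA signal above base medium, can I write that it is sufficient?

To call IL6 sufficient, I have to account for every cytokine in the well, including IL7. A blank result from base medium won't clear it. In EL4 cells, IL7 alone leaves IL22 uninduced and still strengthens the response to IL6, so subtraction leaves its share behind. I can't assume that Th22 cells do the same, but I can't rule it out either.

I'll wash the cells and give them vehicle, 5 ng/ml IL7, 10 ng/ml IL6 or both. I also need a known IL22 inducer with and without IL7, to show that the cells can still respond. After one and two days, I'll take live counts and calibrated ELISA readings. The comparison that matters is how much IL6 adds per living cell in each background.

Equal gains in healthy cultures would let me treat that IL7 dose as neutral. A larger gain with IL7 would mean listing it as an enhancer and showing both results. If withdrawal leaves the cells dying, I'll keep IL7 and claim only that any IL6 response was obtained with IL7 present.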